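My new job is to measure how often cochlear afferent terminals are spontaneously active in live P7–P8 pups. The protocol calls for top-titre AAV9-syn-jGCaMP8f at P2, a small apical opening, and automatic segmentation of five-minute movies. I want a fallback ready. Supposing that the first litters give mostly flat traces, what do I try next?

A flat trace from something so small and so newly labelled is ambiguous. With few fluorescent molecules in view, random variation in the photon count can cover a real response. I could spend months adjusting the surgery to revive terminals that were active all along, or report a rate that is far too low.

This viral route is known to show only about a tenth as many transients as transgenic labelling, probably because the terminals express too little. I have no higher titre to try, and loosening the peak threshold would admit noise.

So my next move is Snap25-GCaMP6s, and I'd rather make it my first. For baseline counts, an older sensor in sufficient quantity is the better choice. I'll request breeders now, keep the five-minute movies, and look for one or two pooled events per minute per hair cell before changing anything else.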